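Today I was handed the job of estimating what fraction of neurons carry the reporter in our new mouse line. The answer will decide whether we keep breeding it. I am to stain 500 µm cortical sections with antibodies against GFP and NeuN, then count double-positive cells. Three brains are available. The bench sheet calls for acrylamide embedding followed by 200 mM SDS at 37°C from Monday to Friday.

Antibody labeling in sections like these peaks after about one to two days of SDS and already reaches less deeply by three, probably because epitopes get damaged. Our sheet calls for four. I cannot assume that the losses cancel in a ratio, since targets respond differently. If GFP detection fades first, I will score deep neurons as negative and we could discard a good line. Clear tissue and tidy surface staining would give me no warning.

The evidence covers few antibodies, and other groups have had mixed outcomes, so I will check both of mine.

1. I will fix for 48 hours at 4°C in 4% paraformaldehyde, then embed in 4% acrylamide with no added fixative.
2. Sections from every brain will get one, two or three days at 37°C in 200 mM SDS with 20 mM each of sodium borate and sodium sulfite, pH 8.5–9. Spares can wait in PBS with azide at 4°C.
3. I will give them a day's wash in PBS with 0.2% Triton X-100, followed by an hour at 50°C in the same buffer.
4. I will use each antibody at 5 µg/mL, directly conjugated if possible, at room temperature. Limiting this to 18–24 hours should make penetration differences visible.
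5. With acquisition settings locked, I will image top to bottom and segment each channel plane by plane. My signal is the mask's mean intensity minus the mean of everything outside it.
6. I will record peak brightness and the depth where signal halves. I need both, because tissue stripped of epitopes soaks up less antibody and can appear well penetrated.
7. I will take the duration that serves both antibodies, stain new sections for three days and inspect their centers.

Only when both labels reach the middle will I divide double-positive cells by all NeuN-positive cells. If no duration suits both, I will get the fraction from conventional thin sections.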